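A fermentation scientist would assume that yeast cultures at steady state are interchangeable. Yet a longer wait in slow continuous culture can leave them needing more sugar for upkeep, and surviving less well, once growth is brought almost to a halt. Nobody knows why.

I also read that predatory bugs given rich food between spells of poor prey eat far fewer of those prey than bugs that never get anything better, even with nothing else in the dish. They probably live off reserves. In both cases, matching the present leaves the past unmatched.

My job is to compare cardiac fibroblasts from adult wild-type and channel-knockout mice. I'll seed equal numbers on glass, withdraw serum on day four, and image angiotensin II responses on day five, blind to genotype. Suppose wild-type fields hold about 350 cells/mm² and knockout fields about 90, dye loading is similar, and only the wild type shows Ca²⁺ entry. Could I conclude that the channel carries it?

The shared recording protocol is my steady state, and days at unequal density are my unequal waits or meals. The analogy gives no direction, but these cells are known to become myofibroblast-like within about five days when sparse, with weaker release and entry that can vanish. The mechanism is unexplained. A knockout that merely attached or grew poorly could thus pass for one lacking the entry channel.

So I couldn't conclude that. I need both genotypes at matched densities above about 300 cells/mm². I'll seed 10,000 pre-plated cells per 10 µL drop and top up after 1–2 hours. Before comparing entry, I'll count nuclei per area and check that sister coverslips are largely negative for α-smooth muscle actin.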